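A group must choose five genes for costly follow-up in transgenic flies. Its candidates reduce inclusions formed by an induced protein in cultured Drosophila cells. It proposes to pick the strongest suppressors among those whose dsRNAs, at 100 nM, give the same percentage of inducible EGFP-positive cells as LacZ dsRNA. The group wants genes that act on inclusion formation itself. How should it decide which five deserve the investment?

A dsRNA intended to target nothing can still lower reporter expression in cultured fly cells. The choice of genes therefore depends on where the LacZ baseline lies.

Question 1. How could the proposed rule waste the fly work?

Answer. If LacZ lowers expression, a candidate with an equal EGFP score lowers it just as far. That candidate might yield fewer inclusions simply by supplying less protein. It would pass the filter and could take one of the five places despite having no role in inclusion formation.

Question 2. What should be measured before any flies are ordered?

Answer. The group should fix a tolerance, then plate LacZ-treated cells beside untreated cells, buffer-treated cells and cells given an unrelated dsRNA. The latter should be produced in the same way and have no predicted 19-nucleotide match to a fly transcript. Both dsRNAs go in at 100 nM, with identical induction throughout. Three independent runs should record the positive fraction and the intensity per cell. A loss seen only with LacZ singles out that reagent. Accidental silencing of one host gene would be a plausible reason, but would need separate evidence.

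Question 3. How does the outcome determine the shortlist?

Answer. With both dsRNAs well within tolerance of untreated cells, the original rule holds. With both similarly reduced, the group should try less dsRNA, and revisit handling if buffer also reduces the signal. It should keep comparing at equal dose, since an untreated baseline could eliminate good genes for a drop common to all dsRNAs.

With only LacZ reduced, it should move to the unrelated dsRNA and retest. This course has been followed in practice, although nobody can point to a paired comparison as proof of its benefit. The group should repeat the EGFP and inclusion assays for all retained candidates, then fund up to five of the strongest suppressors that preserve expression against the new control.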